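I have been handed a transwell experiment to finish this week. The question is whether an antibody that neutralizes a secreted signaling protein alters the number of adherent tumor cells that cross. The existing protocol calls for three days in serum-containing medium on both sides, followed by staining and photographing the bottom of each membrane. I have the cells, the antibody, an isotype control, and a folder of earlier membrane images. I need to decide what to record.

Cells that cross a membrane do not necessarily stay on it. Three days with serum on top gives them ample opportunity to drop off, and my antibody might change how many do. I could get matching photographs from groups with quite different amounts of crossing. The old images can tell me only about retention.

So I need the plates as well as the inserts. I will set up separate wells for 24, 48, and 72 hours, with serum matched between groups. At each harvest I will ease out the insert, count live cells pelleted from the lower medium, and fix the floor with 70% ethanol. After two gentle PBS washes, I will count roughly eight random fields.

Multiplying field means by surface area over field area gives me whole-surface numbers. I will list underside cells as U and floor plus floating cells as D, then compare U + D. If D climbs while U stays flat, more cells have accumulated beyond the membrane. I must check division and viability before attributing that to crossing.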